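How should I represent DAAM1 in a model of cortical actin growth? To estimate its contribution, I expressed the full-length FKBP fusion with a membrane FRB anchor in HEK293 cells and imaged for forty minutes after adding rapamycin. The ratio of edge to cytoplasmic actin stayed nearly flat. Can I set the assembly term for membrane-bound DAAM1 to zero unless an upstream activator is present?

That trace can't justify a zero until you know DAAM1 reached the membrane. With just rapamycin, most of it may remain stuck on cytoplasmic actin.

Repeat with 500 nM latrunculin A added to 1 µM rapamycin to set it loose. After around 15–20 minutes, when actin forms foci and DAAM1 outlines the cell, wash the latrunculin away using medium that still contains rapamycin. Image right away. Delivered like this, DAAM1 can raise edge actin without an activating mutation. Fit those curves as recovery from depolymerization, since undisturbed cells may behave differently.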